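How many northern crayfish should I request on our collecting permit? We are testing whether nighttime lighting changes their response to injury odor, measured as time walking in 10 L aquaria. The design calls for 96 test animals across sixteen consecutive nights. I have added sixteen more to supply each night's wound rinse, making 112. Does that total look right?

Your sixteen donors stand out. Three will do, making 99, because the rinse survives about a month of freezing and tolerates dilution. Sharing one batch also stops donor differences from masquerading as night effects.

Kill three chilled animals together, including both sexes, and flush each one's cut claws and abdomen with 100 mL of water. Filter, combine and promptly store nightly portions at −20°C. Dilute each tenfold after thawing, dosing 20 mL per aquarium within 3.5 hours. Not every lab finds frozen cue effective, so verify yours against water, early and throughout.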